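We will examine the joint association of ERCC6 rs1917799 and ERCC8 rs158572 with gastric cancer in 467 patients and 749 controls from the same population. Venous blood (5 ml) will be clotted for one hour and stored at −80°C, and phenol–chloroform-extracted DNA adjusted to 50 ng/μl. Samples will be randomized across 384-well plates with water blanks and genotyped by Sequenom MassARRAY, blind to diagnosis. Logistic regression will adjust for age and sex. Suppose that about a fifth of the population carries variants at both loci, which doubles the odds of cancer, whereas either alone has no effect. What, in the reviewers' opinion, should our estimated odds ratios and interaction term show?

I first wonder whether genotyping errors could blur the groups. Clotted blood can yield less DNA, but extracted DNA at 50 ng/μl is ample for MassARRAY's short amplicons. Randomized plates and blind calling make errors related to diagnosis unlikely. Random miscalls would need to approach roughly 10% to weaken the interaction seriously, whereas a working assay usually has about 1% or fewer. I would expect negligible distortion.

Next I consider whether there are enough double carriers. A fifth of controls is about 150 people, and doubled odds imply about a third of cases, or 156. If the other three groups are reasonably balanced, I estimate a standard error of roughly 0.24 for the log interaction, giving about 80% power.

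I would therefore expect reviewers to look for odds ratios near 1 for either variant alone and near 2 for both, relative to carriers of neither, with a rough 95% interval of 1.5 to 2.7 for the joint estimate. The interaction odds ratio should also be near 2, a coefficient of about 0.69, with a rough interval of 1.25 to 3.2. The design should recover the supposed interaction, probably with statistical significance.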